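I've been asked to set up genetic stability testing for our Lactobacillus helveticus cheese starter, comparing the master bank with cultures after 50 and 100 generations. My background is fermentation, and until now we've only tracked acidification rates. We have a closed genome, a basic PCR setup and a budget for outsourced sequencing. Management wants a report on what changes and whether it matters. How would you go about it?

I'd pair whole-population sequencing with your acidification assay, so you can link genetic changes to performance.

1. Passage three independent lines from the master bank under production conditions. Each 1% transfer gives about 6.6 generations, so freeze samples at transfers 8 and 15.

2. Agree on acceptance limits beforehand, using normal batch variation in time to target pH.

3. Send the master bank and six passaged samples for paired-end Illumina sequencing at about 200-fold coverage. Use whole cultures, since single colonies hide mixtures. For milk cultures, clear the casein with citrate before extraction.

4. Request breseq analysis in polymorphism mode against your genome, reporting changes above about 5%. Explicitly include deletions, plasmid loss and insertion sequences, which are abundant in L. helveticus. These often duplicate a few bases where they land and may be listed as only that duplication, so have the provider check the reads at short duplications for an inserted element. Add long reads if rearrangements remain unresolved.

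5. Revive all samples together and compare acidification, viable counts and proteolysis, plus phage sensitivity if relevant.

6. Confirm important changes by PCR and Sanger sequencing, prioritizing lactose use, proteinase and peptidase genes.

Report each change with its frequency, likely effect and associated performance. A few mutations are normal. Those that rise over time or recur across lines deserve attention, and a small cheese trial if they could affect ripening. Finish by recommending a maximum number of generations from the bank, compared with what production actually uses.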